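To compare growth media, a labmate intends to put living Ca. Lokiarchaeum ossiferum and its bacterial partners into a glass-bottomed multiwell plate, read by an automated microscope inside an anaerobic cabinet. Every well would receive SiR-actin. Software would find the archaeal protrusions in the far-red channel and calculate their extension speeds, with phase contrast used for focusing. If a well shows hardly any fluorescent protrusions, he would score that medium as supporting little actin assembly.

Most people would answer dim wells by lengthening the exposure, but the stain needs changing. SiR-actin and FastAct_X barely label living L. ossiferum even when actin is present. Use original FastAct at 1:1,000 for at least three hours, confirming that bacteria and unstained wells remain dark.

Timing needs separate wells. In sealed chambers, this archaeon's protrusions grow roughly twice as fast unstained as in FastAct movies. A plate may not give the same ratio, but any such gap would distort his speeds. Give each medium an unstained well and rank extension from its phase-contrast recordings.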